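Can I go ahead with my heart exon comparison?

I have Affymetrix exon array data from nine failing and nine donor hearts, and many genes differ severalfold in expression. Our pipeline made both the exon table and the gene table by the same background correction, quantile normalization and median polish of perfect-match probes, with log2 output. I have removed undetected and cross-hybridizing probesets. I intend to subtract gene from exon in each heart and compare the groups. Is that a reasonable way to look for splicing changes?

Yes, it is. That subtraction misleads when the two estimates respond unequally to expression, as when IterPLIER genes are paired with PLIER exons. Exons then look skipped in up-regulated genes and included in down-regulated ones. The processing you describe is RMA, applied at both levels, so you do not have that mismatch and have nothing to rerun. Subtract the values as they stand and test between groups, correcting for multiple testing. As usual, confirm that the splicing index is roughly uncorrelated with gene fold change, and validate your leading candidates by RT-PCR.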